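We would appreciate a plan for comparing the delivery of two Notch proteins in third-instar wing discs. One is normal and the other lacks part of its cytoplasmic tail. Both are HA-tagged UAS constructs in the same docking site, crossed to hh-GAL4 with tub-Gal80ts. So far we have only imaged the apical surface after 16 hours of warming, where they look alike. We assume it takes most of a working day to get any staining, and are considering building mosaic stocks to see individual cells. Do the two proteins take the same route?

Hold off on the mosaics and try a two-hour induction with your present crosses. Although bright staining needs many hours, this brief release can already reveal Notch in single cells surrounded by unlabelled ones. The protein is then at the start of its journey. By 16 hours, accumulation at the surface can conceal what happened along the way.

1. Keep the crosses at 18 °C until the larvae are ready, then transfer both lines to 29 °C for two hours.
2. Dissect and fix the first batch without delay, and cool the others to 18 °C to begin the chase.
3. Change how you image. Scan the posterior compartment with a high-power objective and take stacks from apex to base, with the anterior as your background reference. Your apical view could look blank even when the induction has worked.
4. Look for well-spaced cells containing puncta around their nuclei. Co-stain for Calnexin to confirm endoplasmic reticulum, since appearance alone would suggest endosomes. If neighbouring positives merge, cut the induction time. If a thorough search finds nothing, add time.
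5. Fix after one hour of chase and use Golgin84 to look for Notch in the Golgi, on the apical side of the nucleus.
6. Fix after two hours of chase and look for signal across the apical membrane, using endogenously tagged Notch as a reference. The usual honeycomb is not expected this early.
7. Fix after four hours of chase and stain for Rab5, Rab7 and DNA. Endosomes should now be labelled too, and an intracellular tag may appear in nuclei.
8. Confirm that the normal protein visits these locations in sequence, and then compare the deletion at each time.

The schedule applies to a chase at 18 °C and has a narrow, qualitative basis. The fraction of responding cells is unknown, so prepare spare discs and recalibrate if your Gal80ts dose changes. Matching sequences would argue against a major delivery defect while leaving small differences in speed possible.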